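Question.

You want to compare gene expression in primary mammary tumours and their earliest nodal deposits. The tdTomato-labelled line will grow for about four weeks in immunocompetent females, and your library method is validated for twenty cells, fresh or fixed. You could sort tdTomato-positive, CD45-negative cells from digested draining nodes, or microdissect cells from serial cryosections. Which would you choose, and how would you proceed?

Model answer. Scarce RNA is the first concern for most people, but the library method already copes with very few cells from either preparation.

What matters more is that cells are selected for containing a stable protein, long after it could have moved. Wherever a reporter travels, its recipients get grouped with its producers. In plant roots, some mCherry intended for the endoplasmic reticulum stays free and passes into adjacent cells, which then seem to express the gene. Its position within the cell helps to distinguish them, and RNA staining can confirm the boundary.

The recipients here are follicular dendritic cells, which retain tumour-derived tdTomato with or without metastasis. They lack CD45, so the sorter would accept them. Their transcripts could then be reported as a stromal programme that tumour cells adopt on reaching the node.

Choose microdissection, because it preserves the anatomy needed to tell the two apart. Take nodes from mice with size-matched primaries. Stain guide sections for CD21/35 to reveal the dendritic networks and IgD to outline follicles, and use CD169 to locate sinus macrophages. Avoid all reticular signal on those networks and all puncta in macrophages. From adjoining sections, cut only intact, nucleated cells with reporter-filled cytoplasm, looking first in the subcapsular sinus. Leave out candidates near follicles unless confocal stacks clearly separate them from the network.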